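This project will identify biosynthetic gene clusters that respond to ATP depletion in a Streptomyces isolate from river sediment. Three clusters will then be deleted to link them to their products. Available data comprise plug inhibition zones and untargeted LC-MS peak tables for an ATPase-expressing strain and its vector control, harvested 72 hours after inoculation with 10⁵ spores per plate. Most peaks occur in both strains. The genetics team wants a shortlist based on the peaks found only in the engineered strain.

The shortlist will be drawn from a new comparison at about 10³ spores per plate. At 10⁵, crowding alone can induce antibiotic pathways, probably by depleting nutrients. Discarding every peak present in such a control could remove the very products we want. Findings on this effect are few and inconsistent across laboratories, so we will verify it in this isolate.

1. We will prepare 9 cm dishes with 20 mL of R2YE, omitting added phosphate to leave about 1 mM. Supplementing it risks repressing both strains.
2. The main cultures will receive 100 µL of spores at 10⁴ viable spores per mL. Further sets will receive 10⁴ and 10⁵ spores per plate.
3. After 48, 72 and 96 hours at 28 °C, we will assay plugs from areas of similar coverage.
4. We will select a density and time at which both strains grow reproducibly and the control shows little inhibition. Everything downstream depends on this choice. If the control is strongly active throughout, we will reduce the inoculum or harvest sooner.
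5. Parallel cultures on cellophane will provide dry biomass, so that extra mycelium is not mistaken for pathway activation.
6. We will fit d = a + b·log₁₀(C) to an extract dilution series, where d is zone diameter and C is concentration. A diameter difference Δd then implies a ratio near 10^(Δd/b), provided the active compounds are similar.
7. Mycelium and agar extracts will be analysed on one LC-MS instrument, even where zones match. Candidates will include peaks that rise per unit biomass as well as those absent from the control.
8. Candidates confirmed in independent cultures will be matched to likely clusters, and the three best supported will go forward for deletion.

The existing tables remain useful for finding abundance differences among shared peaks. Heavily seeded plates may also prove better when we need material for purification.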